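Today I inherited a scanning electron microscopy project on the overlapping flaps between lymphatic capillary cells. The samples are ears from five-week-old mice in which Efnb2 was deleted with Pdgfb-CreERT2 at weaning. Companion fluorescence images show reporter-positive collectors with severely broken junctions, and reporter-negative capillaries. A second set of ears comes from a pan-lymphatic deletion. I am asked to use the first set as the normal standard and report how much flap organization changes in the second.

A quick comparison could report no defect because both sets are abnormal. Capillaries that keep Efnb2 can still lose orderly buttons within two weeks when their collectors break down, and changing microscopes does not remove that dependence. I need tamoxifen-treated Cre-negative littermates for each line, with flaps scored blind at matching capillary tips and compared per mouse. That will also size the effect, which existing images leave uncertain. If spared capillaries are disturbed too, claiming a local requirement must await sparse or capillary-restricted deletion with healthy collectors.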